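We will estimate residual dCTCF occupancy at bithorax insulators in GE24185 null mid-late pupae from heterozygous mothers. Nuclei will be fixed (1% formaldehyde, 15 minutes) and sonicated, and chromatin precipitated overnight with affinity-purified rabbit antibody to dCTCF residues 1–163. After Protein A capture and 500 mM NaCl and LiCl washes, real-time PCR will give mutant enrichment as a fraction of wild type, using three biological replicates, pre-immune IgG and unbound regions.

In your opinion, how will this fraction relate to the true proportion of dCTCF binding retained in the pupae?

Formaldehyde traps dCTCF on DNA, and the amount of each insulator recovered scales approximately with its occupancy. Comparing the same amplicon between genotypes largely cancels differences in primer efficiency, crosslinking and capture.

Because the mutant signal may be small, I considered whether another insulator protein could supply it, which pre-immune IgG would not reveal. That protein would need to share an epitope with residues 1–163, occupy the same sites and stay bound to the antibody through stringent washes. This region lies outside the zinc fingers, where resemblance to other DNA-binding proteins is greatest, and the antibody is affinity-purified. Substantial cross-reaction is therefore unlikely.

The fraction should be a reasonable estimate of the binding retained, averaged over pupal tissues. Calculate it at each insulator from input-normalised signals after subtracting background, using the IgG and unbound regions already planned. For example, enrichments of 4-fold in mutants and 21-fold in wild type give 3/20, or about 15%. Reproducible signal above background is best read as persisting maternal dCTCF.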